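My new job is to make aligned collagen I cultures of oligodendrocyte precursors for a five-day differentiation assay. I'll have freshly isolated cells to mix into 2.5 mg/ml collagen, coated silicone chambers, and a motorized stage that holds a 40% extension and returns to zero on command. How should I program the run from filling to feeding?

The stage will move while my sample is somewhere between a suspension and a solid. Early on, its components can rearrange freely. Later they are tied together, and embedded cells probably have to absorb some of the motion.

Waiting for a firm gel is tempting, but hippocampal neurons released from 50% at that point mostly die by day 3, after looking viable at two hours. I don't know whether precursors at 40% would suffer too. If they did, I could misread their loss as poor differentiation.

I'll therefore return the stage to zero as fibrils first appear, the timing that preserves neurons and aligns collagen. My starting program is ice-cold loading, five minutes at room temperature, release, 30 minutes at 37 °C, then medium. I'll tune the hold with labelled collagen, taking the earliest that aligns well, and check survival against unstretched chambers on days 3 and 5.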